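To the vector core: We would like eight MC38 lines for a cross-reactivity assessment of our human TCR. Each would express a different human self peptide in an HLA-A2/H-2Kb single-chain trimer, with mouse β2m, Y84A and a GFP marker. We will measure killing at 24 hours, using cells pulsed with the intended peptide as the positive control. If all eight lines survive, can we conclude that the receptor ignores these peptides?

Thanks for the details. Your conclusion would rest on silence from a format adapted to a hybrid protein, while your positive control bypasses that format. Adaptations don't always preserve function, and a control that takes another route can't reveal the loss.

Pulsed cells would show that your T cells kill, but would say nothing about the trimers. The error would thus favor apparent safety, and a cross-reactive receptor could pass.

Your proposed backbone has this very weakness. With mouse β2m and Y84A, the chimera can fail to trigger T cells that readily kill pulsed targets. Substituting a disulfide trap can fail just as completely, and the explanation is still open.

We suggest making the panel with human β2m and a heavy chain that retains Y84 and adds H74L. That combination has the best support, although we can't tell you which element is responsible. Please add two lines in the same backbone, one with the intended epitope and one with an irrelevant epitope. All should stain for human β2m, and the intended-epitope line must be specifically killed before you interpret the others.

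Success with one epitope won't validate eight more. Before calling any self peptide negative, also test it by pulsing cells that express the untethered heavy chain.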